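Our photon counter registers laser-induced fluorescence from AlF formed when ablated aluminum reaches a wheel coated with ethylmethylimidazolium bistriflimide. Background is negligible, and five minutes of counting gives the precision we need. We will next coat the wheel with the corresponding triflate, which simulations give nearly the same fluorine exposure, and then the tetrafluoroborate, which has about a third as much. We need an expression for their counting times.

Counts accumulate as N = kFCt, where k is instrumental, F is accessible fluorine, and C is its efficiency in yielding AlF. Equal precision requires equal N, so t = 5 minutes/r, with r = (F/F₀)(C/C₀) relative to bistriflimide. Exposure scaling assumes C cancels, but C can differ over tenfold even between CF₃-bearing anions. Therefore r must be measured for each anion. Budget r = 0.07 for triflate, or about 70 minutes, and r near 1 for tetrafluoroborate, or five minutes. These values are tentative, so verify them against bistriflimide at matched fluence.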